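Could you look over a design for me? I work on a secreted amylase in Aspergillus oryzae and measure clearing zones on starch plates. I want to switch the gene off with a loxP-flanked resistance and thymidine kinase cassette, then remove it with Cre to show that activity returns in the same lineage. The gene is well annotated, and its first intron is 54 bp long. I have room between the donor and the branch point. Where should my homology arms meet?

The usual choice is the intron, on the assumption that splicing discards whatever Cre leaves behind. But the remaining 34 bp loxP is large for a 54 bp intron, and its inverted repeats may form a hairpin beside the splice signals. Even with those signals intact, activity can stay low after perfect excision.

1. Join the arms about 7 bp upstream of the start codon, deleting nothing. The cassette blocks expression by separating promoter from coding sequence, while the scar there can be nearly harmless.
2. Use directly repeated loxP sites. Write out the excised allele, trim cloning remnants, and orient the scar so that it adds no start codon.
3. Purify a targeted transformant and confirm reduced clearing.
4. Treat protoplasts with Cre and select on fluorodeoxyuridine, including a control without Cre.
5. Genotype with two flanking primers and one cassette primer. Clean excisants give only the wild-type length plus the scar.

Evidence for this placement is limited and labs disagree. Check halo onset and size in several excisants against wild type and the disrupted parent, using equal inocula.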